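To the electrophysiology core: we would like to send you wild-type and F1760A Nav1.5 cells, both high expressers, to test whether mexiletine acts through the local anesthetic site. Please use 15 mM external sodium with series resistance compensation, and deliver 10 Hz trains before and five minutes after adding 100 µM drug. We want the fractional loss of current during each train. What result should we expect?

Large currents usually raise concern about voltage control, but your low sodium and compensation address that.

The other question is whether a single substitution can speak for a binding site. It may fail when borrowed to study an effect other than the one that established it, probably because the contacts change with protein conformation. For example, mexiletine's enhancement of Nav1.5 current over 24 hours persists in F1760A, and Y1767A is the mutant that removes it.

Your five-minute application with pulse trains measures acute, use-dependent block, which is exactly where F1760 is the established first choice. We will therefore run the two lines as requested, normalising each train to its first pulse and comparing it with the drug-free train. Expect wild-type current to decline substantially during the train in mexiletine, and F1760A to show much less drug-induced decline.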